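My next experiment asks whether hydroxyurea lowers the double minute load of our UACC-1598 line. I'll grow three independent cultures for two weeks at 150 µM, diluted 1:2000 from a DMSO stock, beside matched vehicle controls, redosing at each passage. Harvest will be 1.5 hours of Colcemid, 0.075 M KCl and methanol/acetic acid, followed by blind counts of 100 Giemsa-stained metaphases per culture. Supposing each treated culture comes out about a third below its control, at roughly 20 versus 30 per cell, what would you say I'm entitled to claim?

Let's follow a double minute from the growing cell to the tally. It replicates, but without a centromere it segregates unevenly. Under hydroxyurea it can be left in a micronucleus and lost, or occasionally integrate into a chromosome. Cells carrying many copies might also be outgrown. All of these really lower the double minute load, although our count won't distinguish them.

Could the solvent be responsible? DMSO can affect double minute retention, but 1:2000 gives us only 0.05%, well below the percent-range levels usually used to alter cell behaviour. Our controls also receive the same amount on the same schedule. To explain the gap, that trace would need a strong interaction with hydroxyurea, which is unlikely.

At harvest, Colcemid collects dividing cells, so arrested cells are left out. Hydroxyurea slows replication and may make metaphases scarcer, but fewer metaphases doesn't itself mean fewer double minutes in each. For the drop to be purely a sampling effect, high-copy cells would have to persist while selectively staying out of mitosis. That is possible, but less likely than real loss over two weeks. Swelling, spreading and staining then lose or hide a few minutes, but identical handling gives us little reason to expect an extra third to vanish from every treated culture.

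So we can claim that two weeks of 150 µM hydroxyurea reduced double minutes per metaphase in UACC-1598 by about a third relative to vehicle, from roughly 30 to 20, consistently across three independent cultures. Claims about micronuclear elimination, total amplified gene copy number or permanence would need separate measurements.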